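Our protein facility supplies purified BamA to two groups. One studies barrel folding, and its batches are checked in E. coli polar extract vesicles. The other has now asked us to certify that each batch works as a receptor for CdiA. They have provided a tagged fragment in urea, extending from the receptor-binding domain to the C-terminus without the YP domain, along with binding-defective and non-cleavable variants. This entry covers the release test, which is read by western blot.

1. **Use DMPC (14:0 PC) for this test.** The folding group's vesicles would make good batches fail. CdiA apparently docks on BamA and inserts without BamA's gating action, and extract does not support its cleavage. Saturated C10 and C12 PC are weaker alternatives. Saturated C16 or C18 PC, unsaturated PC and short-chain PE or PG are unsuitable.

2. **Combine lipid and receptor.** Add 40 µl of sonicated aqueous DMPC (20 mg/ml) to 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, with 0.03% dodecyl maltoside. This provides about 600 lipids per protein. Take a tube without BamA through every step to measure background.

3. **Dilute the detergent so that proteoliposomes form.** Leave the mixture on ice for five minutes, add 8 ml of detergent-free buffer and chill for 30 minutes.

4. **Recover the vesicles.** Spin for two hours at about 250,000 × g, resuspend in 200 µl and sonicate briefly until translucent.

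5. **Start the reaction.** Mix about 2.5 µM reconstituted BamA with 1 µM CdiA freshly diluted from urea. Sample across four hours at 25 °C. Keep the temperature constant, since DMPC melts only about a degree lower.

6. **Quantify the N-terminal tag.** Calculate cleaved/(cleaved + uncleaved) within each lane. A good batch should reach around 70% or higher. About 10% is normal for empty vesicles and is no reason to adopt a more restrictive lipid, which can remove the signal altogether.

7. **Confirm specificity.** The binding-defective variant should resemble the empty control, and the non-cleavable variant should remain full length.

8. **Check insertion before rejecting a batch.** Pellet the vesicles and wash with carbonate. Most CdiA, roughly four fifths, should be stably associated by 30 minutes. This separates failed insertion from slow cleavage.

9. **State the scope on the certificate.** The test covers this fragment at this temperature. It says nothing about membranes containing lipopolysaccharide.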